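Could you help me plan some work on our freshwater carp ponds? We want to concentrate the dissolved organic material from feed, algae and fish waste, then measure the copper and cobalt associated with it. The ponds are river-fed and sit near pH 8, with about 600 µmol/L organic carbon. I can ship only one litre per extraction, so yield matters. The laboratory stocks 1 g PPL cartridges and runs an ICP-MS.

Your yield will depend chiefly on lowering the water to pH 2 before extraction. Keeping pond pH sounds gentler, but it leaves most metal-binding molecules ionised and poorly retained. Acid neutralises much of their charge, and in river water the cartridge then holds about four times more of them. Copper per carbon drops by around half, leaving a twofold gain, while cobalt suffers little loss and gains about fourfold.

Begin by filtering each sample and setting aside enough for dissolved carbon and total metal measurements. Add trace-metal-grade HCl to the rest until it measures pH 2.

Wet the cartridge with methanol and equilibrate it with 0.01 M HCl. Let the litre pass through slowly. Its 0.6 mmol of carbon is comfortably below the cartridge's limit of about 1 mmol. Rinse with two cartridge volumes of 0.01 M HCl, then blow the sorbent dry with nitrogen.

Elute into a tared vial with 5 mL or more of methanol, and convert the eluate's mass to volume. Dry down a measured portion completely. Redissolve it in 1 M nitric acid containing a rhodium internal standard, give it 10–15 minutes of sonication, and run the ICP-MS.

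Recovery is the blank-corrected metal in the whole extract divided by the dissolved metal applied. Do not be alarmed by values around a tenth or less. If the laboratory uses chelating resin for totals, request UV digestion beforehand, or the cobalt total may be several times too small.

I am extrapolating from a small amount of river evidence, so process replicates from one pond with and without acid, comparing both metal yield and metal per carbon. Do not carry the copper advantage over to brackish ponds, as it is gone by a salinity of about 17.

Present your values as metal extractable by PPL at pH 2. Should you later need intact or acid-sensitive complexes, prepare additional extracts at pond pH.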